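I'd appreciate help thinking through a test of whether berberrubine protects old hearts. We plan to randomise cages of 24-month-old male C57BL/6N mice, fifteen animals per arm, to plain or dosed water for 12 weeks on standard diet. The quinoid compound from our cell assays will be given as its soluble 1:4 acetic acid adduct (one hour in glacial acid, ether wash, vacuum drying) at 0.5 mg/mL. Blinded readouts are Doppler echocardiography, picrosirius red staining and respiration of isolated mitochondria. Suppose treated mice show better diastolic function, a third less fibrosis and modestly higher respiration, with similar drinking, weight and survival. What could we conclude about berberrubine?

Berberrubine switches between a neutral quinoid form and a protonated, phenolic cation. Acetic acid supplies the proton, giving a soluble acetate salt with extra acid held in the solid. This is reversible acid-base chemistry that leaves the molecule's skeleton intact.

Could the adduct be absorbed or cleared so differently that it misrepresents your original compound? That would require a difference that survives dissolution. Once dissolved, however, berberrubine separates from the acetate, and the local pH sets its form. Either starting material would be protonated in the stomach and re-equilibrate in the intestine and blood. Giving it in solution may improve absorption over a suspension, but the molecule absorbed and cleared is the same.

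The accompanying acid is also slight. At roughly 43% of the adduct's mass, it comes to under 1 mg a day for a mouse drinking about 4 mL, far less than the acetate its gut bacteria produce. The remainder supplies roughly 1.1 mg of berberrubine, or 30 to 35 mg/kg daily.

Provided the differences hold with cage treated as the randomised unit, you could conclude that 12 weeks of oral berberrubine improves diastolic function and lowers cardiac fibrosis in aged male C57BL/6N mice, relative to untreated controls, with a modest increase in mitochondrial respiration. Similar drinking and weight argue against dehydration or dietary restriction as the explanation, and similar survival makes selective loss of the sickest animals unlikely.

The respiration result fits a mitochondrial mechanism, although it could equally follow from a healthier heart, and less collagen at the endpoint could reflect either slower accumulation or regression. The central claim, that berberrubine protects these old hearts, would stand. Report the formulation and give the dose in berberrubine equivalents.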